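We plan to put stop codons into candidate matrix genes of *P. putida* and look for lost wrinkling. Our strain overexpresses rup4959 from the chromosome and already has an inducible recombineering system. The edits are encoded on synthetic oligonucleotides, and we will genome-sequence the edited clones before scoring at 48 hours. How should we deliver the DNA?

Off-target mutations are the obvious concern, but your genome sequencing covers those.

Looking for a lost phenotype after DNA delivery also raises the question of whether the construct driving it arrived whole. Electroporation reportedly rearranges pBBR1 plasmids carrying rup4959, which could leave resistant but falsely smooth colonies. Those plasmids are therefore moved by mating, and their smooth recipients rechecked. That error requires the cyclase to travel on a plasmid, however. Yours is already in the chromosome, and only oligonucleotides are going in.

Electroporate as usual. Induce the recombineering system, wash the cells in 300 mM sucrose, pulse with the oligonucleotide and allow recovery before plating. Then identify the edited clones and score them beside the parent.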